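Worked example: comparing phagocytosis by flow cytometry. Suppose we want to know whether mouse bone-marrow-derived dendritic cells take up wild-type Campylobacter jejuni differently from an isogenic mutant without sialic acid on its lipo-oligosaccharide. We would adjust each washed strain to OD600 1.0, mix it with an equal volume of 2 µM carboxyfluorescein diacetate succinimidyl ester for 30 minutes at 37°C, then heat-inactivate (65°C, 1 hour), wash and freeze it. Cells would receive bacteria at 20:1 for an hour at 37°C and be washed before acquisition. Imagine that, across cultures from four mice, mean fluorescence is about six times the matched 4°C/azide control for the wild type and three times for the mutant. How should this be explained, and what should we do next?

I first want to know whether fluorescence means the same number of bacteria for both strains. The dye must enter each bacterium and be cleaved by esterases, so matching OD and dye concentration doesn't guarantee equal brightness. Dividing by the cold control won't cancel a difference if that control is mostly dendritic-cell autofluorescence. With similar backgrounds, the excess signals are five and two units, so the wild type would need to be about 2.5 times brighter to explain everything. Losing sialic acid could alter permeability or clumping somewhat, but that is a lot to ask of isogenic strains labelled identically while alive. Still, any error in one frozen batch would recur in all four mice.

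Could I be measuring attachment? Washing leaves some bacteria on the surface, and the 4°C/azide control estimates this imperfectly because binding can improve with warmth. However, dendritic cells given an hour at 37°C should engulf much of what they bind, so surface bacteria are unlikely to account for the whole gap. I would also compare the raw cold values, since a mutant control twice as high would produce these ratios by itself, although I have no particular reason to expect that.

My likeliest reading is that sialylated lipo-oligosaccharide promotes uptake of these heat-killed bacteria, plausibly through a sialic-acid-binding receptor such as Siglec-1 or Siglec-E, though the experiment identifies no receptor. Next I would run the labelled stocks alone on the cytometer to compare brightness, counts and clumping before quoting a fold difference, and confirm internalisation by trypan blue quenching or inside/outside staining. I would then test whether sialidase treatment of the wild type lowers uptake, whether complementing the mutant restores it, and whether blocking candidate Siglecs closes the gap.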